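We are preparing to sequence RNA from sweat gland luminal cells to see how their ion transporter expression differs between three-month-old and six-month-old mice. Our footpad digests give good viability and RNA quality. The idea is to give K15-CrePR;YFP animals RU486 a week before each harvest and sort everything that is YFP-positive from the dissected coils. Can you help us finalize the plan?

A Cre reporter marks the cells that used the promoter at dosing, and in sweat glands K15 activity appears to broaden with age. Adult dosing, however brief, is likely to put many myoepithelial cells into your sort. A shift in that mixture could look like altered transporter expression.

Label both cohorts as pups and vary only the waiting time.

1. Administer RU486 once daily from postnatal day 5 to day 9, after piloting the dose.
2. Examine a few animals on day 22 by confocal microscopy, staining for K18 and smooth muscle actin.
3. Require almost no actin-positive cells among each mouse's YFP-positive coil cells, with luminal labeling clearly above vehicle levels. If this fails, lower the early dose or validate another driver.
4. Harvest at three and six months without redosing. Section one paw per mouse to recheck purity, and measure leak in separately housed vehicle litters of matching ages.

Not every lab sees the same age dependence, so test it with a small adult-induced YFP group before paying for sequencing.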